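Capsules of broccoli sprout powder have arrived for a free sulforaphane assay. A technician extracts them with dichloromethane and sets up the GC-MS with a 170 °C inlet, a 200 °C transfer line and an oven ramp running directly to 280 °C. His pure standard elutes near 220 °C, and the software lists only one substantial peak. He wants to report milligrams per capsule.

**1. Has the standard necessarily survived?**

No. Minutes in a hot column can convert sulforaphane to 3-butenyl isothiocyanate.

**2. Where would that show?**

Tracing m/z 113 throughout would reveal a broad hump just before sulforaphane. Checking only the product's usual early peak misses it.

**3. What should he change?**

He should pause the oven at 150 °C until sulforaphane elutes. A 225 °C inlet at 20:1 split and a 290 °C transfer line cause little loss. Because evidence for column breakdown is only qualitative, he should compare both programs' humps and responses relative to an internal standard.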